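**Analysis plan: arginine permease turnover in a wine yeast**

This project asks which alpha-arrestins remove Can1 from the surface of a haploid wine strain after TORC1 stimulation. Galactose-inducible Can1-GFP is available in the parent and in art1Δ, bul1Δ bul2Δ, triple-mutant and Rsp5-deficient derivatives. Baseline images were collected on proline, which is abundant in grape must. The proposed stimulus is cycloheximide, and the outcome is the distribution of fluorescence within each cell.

**Conditions.** The main comparison will use minimal medium at pH 6.1 with 10 mM ammonium sulfate as sole nitrogen source. Arginine, lysine and histidine will be excluded to avoid substrate-driven Art1 recruitment. In Σ1278b, the cycloheximide response needs Bul1/2 on ammonium, whereas on proline it proceeds without Art1 or Bul1/2. Proline alone could therefore give false negatives. Because that bypass is thinly documented and backgrounds differ, we will pilot the whole panel on both sources, first checking that Can1 stays at the surface on ammonium.

**Measurement.** After an hour in 3% glucose, cultures will receive 50 µg/mL cycloheximide or no drug for three hours. Concentric ellipses will separate each cell's membrane from its interior, and we will divide mean membrane intensity by mean internal intensity.

**Interpretation.** An adaptor will count as required if its deletion prevents the treatment-induced fall in this ratio. Requirements will be reported separately for each medium, and internalisation in every adaptor mutant on proline will rule out none of them. Further work on proline will use ammonium stimulation in ypt6Δ derivatives.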